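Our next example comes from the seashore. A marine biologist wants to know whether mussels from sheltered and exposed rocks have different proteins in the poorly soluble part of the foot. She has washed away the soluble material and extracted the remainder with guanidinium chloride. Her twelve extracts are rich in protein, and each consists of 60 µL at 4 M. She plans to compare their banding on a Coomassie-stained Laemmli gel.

When guanidinium meets dodecyl sulfate, the two come out of solution. If she simply loads and walks away, the deposit and the salt will interfere with stacking. You might conclude that she has to purify everything first, but a white well can still yield a good lane, probably because enough protein escapes into the gel early.

She first takes all twelve samples to 3 M, since neighboring lanes need the same salt. The water required is the volume times (C/3 − 1), where C is the molarity, so she adds 20 µL. Then she adds 20 µL of 5× Laemmli buffer, boils, and immediately loads equal amounts of protein.

Now comes the part to remember. She runs at 80 V until the precipitate has formed and the blue front is in the stacking gel. Rinsing before both have happened risks losing sample. She cuts the power, rinses out the wells, replaces the running buffer, and carries on.

This has had little testing, so she should check for losses using known proteins with and without guanidinium in distant lanes.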